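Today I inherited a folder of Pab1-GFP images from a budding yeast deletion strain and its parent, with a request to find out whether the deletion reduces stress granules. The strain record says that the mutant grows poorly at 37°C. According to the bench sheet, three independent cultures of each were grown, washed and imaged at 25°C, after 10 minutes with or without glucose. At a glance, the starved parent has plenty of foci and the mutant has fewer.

I would worry about the preparation if these cells had spent something like an hour at 37°C, since that can block granules regardless of genotype. But they were at 25°C throughout. The growth note describes the strain, and the deletion needed no warming to take effect.

I can therefore make the usual comparison. I will mask the filenames, score at least 100 cells per sample, and subtract the fed percentage with foci from the starved percentage. A consistently smaller difference in the mutant across cultures will support a granule defect.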